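A clean mass spectrum of lipid A might suggest that its release from a bacterium's surface molecules went well. Yet the routine acid treatment can leave most of one strain's material uncleaved, possibly because its core sugars differ. The spectrum then describes only the portion that responded.

A well-converged simulation can be equally deceptive. Applying one standard charge-scaling factor to magnesium and calcium can make a binding site falsely prefer magnesium, probably because calcium retains more charge than the factor allows. In each case, tidy data conceal a default that serves one subject better than another.

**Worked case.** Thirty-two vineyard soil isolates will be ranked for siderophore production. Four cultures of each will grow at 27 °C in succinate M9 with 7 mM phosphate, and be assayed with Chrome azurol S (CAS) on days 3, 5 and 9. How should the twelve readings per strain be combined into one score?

Every reading comes from the same recipe, although the strains have different requirements, so any mismatch persists through averaging. The medium acts like the fixed acid treatment or scaling factor. An isolate poorly served by succinate will give consistently low values, and their agreement will lend confidence to its wrongful rejection.

The score needs more than one carbon source behind it, because succinate can hide a productive *Rhodococcus* and glucose a productive *Pseudomonas*. Add parallel cultures on 20 mM glucose, and on 5 mM benzoate where possible. Lowered phosphate can cost almost two thirds of the titer, so compare 70 mM on several strains and retain it if better, diluting supernatants and blank fivefold in water. Convert readings using desferrioxamine B standards in equally diluted medium, correct for dilution, and average the replicates. Score each strain by its highest mean across media and days, treating close values as ties.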